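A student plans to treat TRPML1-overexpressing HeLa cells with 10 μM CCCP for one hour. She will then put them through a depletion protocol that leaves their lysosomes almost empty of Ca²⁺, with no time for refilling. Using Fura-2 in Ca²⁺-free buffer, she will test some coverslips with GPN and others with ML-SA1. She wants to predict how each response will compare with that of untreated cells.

**1. When does CCCP send these responses in opposite directions?**

In overexpressing cells that still have releasable lysosomal Ca²⁺, this exposure reduces the GPN signal while increasing the ML-SA1 peak.

**2. Which detail settles her case?**

Her lysosomes will be nearly empty when the probes arrive. However readily TRPML1 opens, it cannot release Ca²⁺ that has already gone.

**3. What should she predict?**

She should predict that both responses will be much smaller than in untreated cells, and read them in the ordinary way, as reflecting a depleted store.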